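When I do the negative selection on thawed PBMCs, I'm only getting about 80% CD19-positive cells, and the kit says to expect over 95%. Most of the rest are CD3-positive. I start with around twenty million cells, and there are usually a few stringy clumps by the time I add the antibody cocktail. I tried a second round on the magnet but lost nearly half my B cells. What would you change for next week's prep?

I'd tackle the clumps first. Stringy material is DNA from dead cells, which traps cells and prevents even labelling, letting T cells escape depletion.

1. Thaw quickly, dilute into warm medium and spin at 300 g for 10 minutes.
2. Resuspend in 100 µg/mL DNase I for 15 minutes at room temperature. Use medium containing magnesium and calcium, without EDTA, which blocks the enzyme.
3. Wash into separation buffer, typically PBS with 2% FBS and 1 mM EDTA, and pass through a 40 µm strainer just before adding the cocktail.
4. Recount and match the kit's cell concentration, reagent volumes and incubation times, since too little reagent is the next likeliest cause. Resuspend the beads thoroughly.
5. Do one full-length magnet separation. With a tube magnet, pipette off the cells without touching the bead-coated wall.

Stain a little of the input and product for viability, CD19 and CD3, gating on live singlets. If the clumps are gone but T cells persist, check the kit's expiry and try about 1.5 times the cocktail and beads. Expect roughly half a million to two million B cells, depending on the donor.

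A donor with very few B cells may still fall short on purity. In that case, use CD19 positive selection if your assay tolerates bound beads.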